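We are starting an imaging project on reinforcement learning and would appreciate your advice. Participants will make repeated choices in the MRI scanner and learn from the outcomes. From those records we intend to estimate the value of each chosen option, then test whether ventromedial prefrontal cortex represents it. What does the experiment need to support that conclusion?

It needs a measure of confidence, because feeling sure accompanies high chosen value and could explain the same activity. Have participants state their probability of having chosen the better option, from 50% to 100%, on all trials before seeing the outcome.

Build one general linear model in which confidence and chosen value jointly modulate option onset, neither orthogonalised to the other. Standardise both to z-scores within participant and run, or their units will distort the comparison. Test both slopes and their difference in an independently chosen region. Your conclusion holds beyond confidence only if value still contributes.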